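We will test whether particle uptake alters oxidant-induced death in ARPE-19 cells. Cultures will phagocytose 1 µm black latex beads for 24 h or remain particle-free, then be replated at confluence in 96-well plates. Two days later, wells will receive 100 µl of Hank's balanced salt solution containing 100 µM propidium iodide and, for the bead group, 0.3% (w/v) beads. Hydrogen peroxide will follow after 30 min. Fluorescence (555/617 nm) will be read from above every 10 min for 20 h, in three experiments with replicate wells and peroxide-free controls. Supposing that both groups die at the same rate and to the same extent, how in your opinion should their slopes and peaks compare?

Equal death gives equal fluorescence only if light reaches and leaves the nuclei equally well in both groups. Internalised black beads could absorb some of it. However, even several dozen beads cover only a few tens of square micrometres in a cell spanning several hundred, and they lie mostly around the nucleus. That suggests a modest loss.

The beads added to the assay buffer matter much more. At 0.3% w/v, 100 µl contains 0.3 mg, or roughly 5 × 10⁸ beads. Their combined cross-section is about 4 cm², over a well floor of about 0.32 cm², equivalent to roughly 13 complete layers. Reading from above sends both excitation and emission through this suspension. Even if each bead absorbs only part of the light striking it, attenuation will be severe. Settling will not clear the path, because the beads simply collect on top of the cells.

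Peroxide-free controls cannot correct this, since they establish background without showing how much signal from dead cells is lost.

With identical death, the bead group should therefore show a much shallower slope and a much lower peak, possibly barely above background, falsely suggesting protection. If attenuation is constant and signal remains measurable, the time to half-maximum should be similar. The remedy is to omit beads from the assay buffer, or to read from below in clear-bottomed plates, and to normalise each group to matched, fully permeabilised wells. Adding the suspension to already killed, stained, particle-free cells would measure the optical loss directly.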